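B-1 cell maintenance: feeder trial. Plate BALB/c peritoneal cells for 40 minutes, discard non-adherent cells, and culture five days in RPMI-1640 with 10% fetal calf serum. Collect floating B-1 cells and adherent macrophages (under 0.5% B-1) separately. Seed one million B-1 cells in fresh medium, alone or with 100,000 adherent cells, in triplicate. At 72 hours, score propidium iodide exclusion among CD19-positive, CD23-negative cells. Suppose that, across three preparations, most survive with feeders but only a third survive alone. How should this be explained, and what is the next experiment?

Think of what a B-1 cell goes through here. It spends five days beside adherent cells in medium they have conditioned, and is then collected, spun and placed in fresh medium. Both arms share that handling, but only the cell with feeders regains its cytokines, contacts and metabolic support. Alone, it would plausibly enter apoptosis over the next few days, which fits your result.

Could the support come from B-1 cells carried over with the feeders? At under 0.5%, they add fewer than 500 cells to the million already present. They would need to be thousands of times more potent than their neighbours to matter, so I would dismiss this.

A dying cell also has a different fate in each arm. Alone, it lingers and takes up propidium iodide, whereas beside a macrophage it may be eaten and never counted. To turn 33% viability into, say, 80% by clearance alone, each feeder would have to remove roughly six cells. Some clearance is likely, but explaining the whole difference requires removing nearly nine in ten corpses despite the feeders being outnumbered tenfold. That is possible over three days, though less likely than real support, and absolute counts will distinguish them.

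The likeliest explanation is that the adherent, macrophage-rich cells keep these cultured B-1 cells alive, by a route you have not yet identified. Next, compare B-1 cells alone, in direct coculture, separated from feeders by a 0.4 µm insert, and in cell-free feeder-conditioned medium. Use counting beads to measure live CD19-positive, CD23-negative cells per well alongside the percentage. Rescue across the insert or by conditioned medium would show a soluble factor and exclude engulfment as the explanation. You could then neutralise and add back candidates such as IL-6 or BAFF. Higher live counts only in direct coculture would point to contact or very short-range support.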